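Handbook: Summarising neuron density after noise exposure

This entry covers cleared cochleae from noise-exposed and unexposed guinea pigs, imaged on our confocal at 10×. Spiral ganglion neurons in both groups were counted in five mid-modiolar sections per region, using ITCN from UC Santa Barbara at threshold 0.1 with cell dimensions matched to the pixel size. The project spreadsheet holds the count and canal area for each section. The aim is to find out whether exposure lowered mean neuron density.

Use the counts as they stand and compare the groups in the ordinary way. ITCN overcounts heavily when it runs at threshold 0.0, as the version on the official ImageJ website reportedly does. Both groups here were processed at 0.1 in the Santa Barbara version, so that cause is absent.

1. Convert each entry to neurons per 10,000 µm² with 10,000 × count / area in µm², because canal profiles differ in size.
2. Apply no version correction. The 0.63 multiplier belongs to data collected at 0.0, and here it would wrongly remove more than a third of the count.
3. Average the sections within each region, then obtain one mean per animal, since sections from the same animal are not independent.
4. Complete the routine blind hand count on a few matching areas from each turn, which checks that the software suits this batch of images.
5. Give the group difference with its confidence interval. Name the plug-in's origin and threshold, so that readers can judge whether their own densities are comparable.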